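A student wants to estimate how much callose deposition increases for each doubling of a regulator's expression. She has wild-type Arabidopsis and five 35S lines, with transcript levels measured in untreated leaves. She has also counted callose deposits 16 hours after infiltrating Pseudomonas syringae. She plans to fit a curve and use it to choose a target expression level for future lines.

A quick fit could put every line at the wrong dose. With native transcript N and transgenic transcript T, untreated overexpression is 1 + T/N. Suppose infection multiplies N by a in all genotypes, and T by b. Overexpression becomes 1 + bT/(aN).

Strong native induction pushes this towards one. Meanwhile, b may be below, at or above one. Labs differ for unknown reasons, so it cannot be assumed.

She should therefore measure the ratio directly, dividing total transcript in infected transgenic leaves by that in infected wild type at 16 hours. She should use infection-stable references, check protein likewise, and then fit.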